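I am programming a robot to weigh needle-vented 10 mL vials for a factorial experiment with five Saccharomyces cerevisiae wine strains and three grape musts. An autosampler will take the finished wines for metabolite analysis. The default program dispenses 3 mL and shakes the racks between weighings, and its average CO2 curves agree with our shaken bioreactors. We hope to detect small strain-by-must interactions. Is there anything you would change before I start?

Set dispensing to 5 mL and disable shaking, which is the most repeatable configuration tested. Robotic weighing cannot remove the variation that agitation introduces, and that variation can hide interactions. Even with agreeing CO2 curves, shaken 3 mL fills accumulate acetaldehyde and acetic acid far above wine values. Shaken 5 mL fills usually shift acetic acid downward instead.

Reports from other labs conflict, so test this on your robot. Run four strains in six replicates under each program, and keep whichever gives lower within-strain standard deviations relative to the means for kinetics and metabolites.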